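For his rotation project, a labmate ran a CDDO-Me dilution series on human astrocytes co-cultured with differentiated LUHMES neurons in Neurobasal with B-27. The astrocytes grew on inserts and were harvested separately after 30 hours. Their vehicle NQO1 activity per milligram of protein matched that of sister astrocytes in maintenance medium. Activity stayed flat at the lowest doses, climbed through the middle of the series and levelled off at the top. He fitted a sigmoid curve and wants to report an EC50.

The telling detail is that vehicle activity in co-culture matches the maintenance-medium value. The baseline ratio is therefore about 1, and moving the cells has not used up their capacity to respond. Trouble arises when a neuronal medium, notably Advanced DMEM/F12 with N-2, activates astrocytic Nrf2 before any drug is given. That can flatten the entire response to a Keap1-directed compound. His cells, in Neurobasal, show an unshifted baseline and a clear rise, so the flat low end simply reflects too little drug.

He can keep the standard analysis. For each independent experiment, he should fit activity = bottom + (top − bottom) / (1 + (EC50 / dose)^h), where h is the Hill slope, and inspect the residuals. As with any dose curve, he should check that the highest readings are within the assay's linear range and that the top doses leave the cells viable.

He can then average the log EC50 values and convert the mean and its confidence limits back to concentrations. The report should state the medium and exposure time. No redesign is needed.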